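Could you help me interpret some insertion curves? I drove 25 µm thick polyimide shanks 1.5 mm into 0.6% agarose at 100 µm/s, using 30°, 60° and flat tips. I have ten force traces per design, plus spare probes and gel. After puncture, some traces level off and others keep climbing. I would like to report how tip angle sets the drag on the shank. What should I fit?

The usual approach is to average each design's traces and call the slope drag, but that overlooks how the gel breaks. Over this distance, sharp, thin tips tend to cut straight cracks at almost constant force. Blunt tips can open conical cracks and compress the gel ahead, making slopes tens of times steeper or more. Your 60° tips may do either, so their average could describe neither.

1. Film fresh insertions with DiI at 2 mg/mL in ethanol, which enters cracks but not intact gel. Allow seconds for staining, and label each crack straight or conical.
2. For every trace, divide the slope after puncture by the slope before it. Ratios below about 0.3 suggest straight cracks. Higher ones could mean cones or friction.
3. Record withdrawal force. A substantial pull suggests friction or adhesion, which can make even a sharp probe's force climb severalfold at depth.
4. Average within each design and crack type, and report how often each type occurs.

Findings differ between laboratories, so confirm this pattern in your own footage before calling any slope drag.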